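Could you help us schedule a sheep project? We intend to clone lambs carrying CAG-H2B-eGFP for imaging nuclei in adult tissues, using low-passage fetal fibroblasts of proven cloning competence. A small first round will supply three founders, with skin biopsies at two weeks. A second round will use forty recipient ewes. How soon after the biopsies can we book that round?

Most people would worry about whether the cells can support cloning, but yours are proven. The date depends more on your asking every tissue to make large amounts of a structural protein indefinitely. Cells may cope with that burden for months before failing, so a thriving newborn says little about the adult.

In your lambs the burden would be a tagged histone. In pigs, CAG-H2B-eGFP can leave fibroblasts and newborns apparently normal, yet be followed by severe neurodegeneration at three to five months, probably because there is too much of it. Mice tolerate it, so for sheep this is only a suspicion. Still, booking from the biopsies could leave forty ewes committed before the first founder stumbles.

Make the second round conditional on normal gait well beyond five months. I would allow a year, since onset in sheep could differ, and examine the brain, spinal cord and muscle of any affected lamb. Before the first round, I would also switch to a heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region. In pigs that is about half as bright, images well and gives healthy breeding stock. Confirm the signal in your sheep cells, and give those founders the same year.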